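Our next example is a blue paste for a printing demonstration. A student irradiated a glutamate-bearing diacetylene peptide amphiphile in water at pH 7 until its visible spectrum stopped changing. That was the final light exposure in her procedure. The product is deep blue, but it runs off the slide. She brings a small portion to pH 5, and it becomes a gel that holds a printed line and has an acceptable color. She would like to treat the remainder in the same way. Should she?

These observations arise from two separate processes. The color comes from light joining diacetylene monomers into conjugated chains within the fibers. The gel comes from acid protonating carboxylates, so that the fibers repel each other less and form a network. A sample can therefore contain plenty of polymer and still pour.

When would we worry about the acid? We would worry if it went in before irradiation. Neighboring monomers apparently need a specific orientation to join, and suppressing their charge can strengthen assembly while making that reaction less effective. For an unreacted acidic peptide, we would start at pH 7 and choose conditions by measuring polymer absorbance.

Now look at the order of her steps. The irradiation is over, and the covalent chains already exist. Mild acidification will not undo them, and no later reaction depends on how the remaining monomers sit.

So she should go ahead. She can bring the batch gradually to pH 5, let it set, and print a line to confirm that it behaves like the small portion.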